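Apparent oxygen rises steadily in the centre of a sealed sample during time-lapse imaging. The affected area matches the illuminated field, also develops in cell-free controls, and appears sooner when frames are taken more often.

This is almost certainly photobleaching of the oxygen probe. In an intensity measurement, lost brightness is read as extra quenching and therefore more oxygen. The match to the illuminated field and the dependence on frame rate both point to light dose, and the cell-free controls rule out biology.

To confirm it, image fresh cell-free fields at two frame intervals and plot raw intensity against frame number. With bleaching, the curves should roughly overlap. Then pause for ten minutes in the dark. An immobilised probe will stay dim, while a dissolved one may recover from the edges by diffusion. Rapid recovery across the whole field would instead suggest local heating, which is less likely and also calls for less light.

Start by cutting the dose five- to tenfold through lower power, shorter exposures and fewer frames, and recover signal with binning. Make sure the light is off between frames, and focus in transmitted light. Aim for under 1 to 2% intensity loss over a full-length control run.

If drift remains, lifetime imaging is much less sensitive to bleaching, or try a more stable probe such as PtTFPP. A reference dye may not help, because the two dyes can bleach at different rates. Existing data can be corrected against a matched control, but only approximately, since bleaching itself depends on oxygen.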